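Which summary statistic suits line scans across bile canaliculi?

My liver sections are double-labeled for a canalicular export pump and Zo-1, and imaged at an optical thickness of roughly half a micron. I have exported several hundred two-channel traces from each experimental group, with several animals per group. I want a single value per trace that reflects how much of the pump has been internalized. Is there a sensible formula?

Use M/(N + F), with the zones positioned by Zo-1 and the pump signal summed over both sides.

- M covers 0.5 µm centered on each Zo-1 peak.
- N covers the adjoining 0.5 µm toward the cell interior.
- F covers 1 µm farther into the cytoplasm. A few extra-long traces will show where the signal levels off.

What matters most is that the canalicular center appears nowhere in the formula. Center/cytoplasm and inside/total seem natural, but both blur group differences, and inside/total can miss real retrieval altogether. The likely reason, though nobody has shown it directly, is that your slice sometimes catches microvilli and sometimes bare lumen. Empty space then resembles lost pump. A balanced pair of junction peaks tells you where membrane actually lies in the plane.

Accordingly, choose traces without looking at the pump channel, requiring two distinct Zo-1 peaks within 15% in height and a deep valley between them. Expect individual traces to overlap between groups, and test animal averages. Verify that a treatment known to cause internalization brings the score down.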